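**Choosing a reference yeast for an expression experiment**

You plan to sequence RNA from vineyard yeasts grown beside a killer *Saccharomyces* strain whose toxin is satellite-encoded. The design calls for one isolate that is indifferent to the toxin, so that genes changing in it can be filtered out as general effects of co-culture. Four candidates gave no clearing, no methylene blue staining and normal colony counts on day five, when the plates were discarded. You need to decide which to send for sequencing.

All four candidates were judged early, and only on growth and survival. That leaves their indifference untested. A yeast can remain fully viable while developing a late, raised white halo containing many elongated cells. With such an isolate as your reference, the filter could remove real toxin-response genes.

**Remedy**

Relabel the candidates "no killing detected; morphology not assessed" and retest before extracting RNA.

1. Obtain a cured producer by growth on rich medium containing roughly 5 µM cycloheximide. Verify that the satellite double-stranded RNA and killing activity are both gone.
2. Place cured and original producers on each candidate's lawn in about ten independent replicates, with a sensitive lawn as an activity check.
3. Take the usual five-day reading, then leave the plates to develop, noting white or raised rings at every inspection. Stop after a known halo-forming pair has responded. If you have none, try looking every two days for a fortnight, although this schedule is unvalidated.
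4. Collect lawn into buffered saline from next to each spot, including any ring, and from far away. Do this even on featureless plates.
5. Count elongated and normal cells in a chamber, applying one shape definition throughout, and take their ratio.
6. Spread 100 µL at 1,000 cells/mL. After three days, calculate relative viability as colonies from beside the producer divided by colonies from distant lawn.
7. Test differences between locations, choosing Welch's t-test for unequal variances.

**Decision**

Choose an isolate with no inhibition, death or shape change at the endpoint. Reject one that elongates only beside the original producer. Elongation beside both spots may reflect nitrogen shortage, carbon source or temperature and cannot be assigned to the toxin.

How often yeasts form these halos is unknown, so check each candidate. Normal shape does not guarantee unchanged expression, so include the cured producer in the sequencing design too.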